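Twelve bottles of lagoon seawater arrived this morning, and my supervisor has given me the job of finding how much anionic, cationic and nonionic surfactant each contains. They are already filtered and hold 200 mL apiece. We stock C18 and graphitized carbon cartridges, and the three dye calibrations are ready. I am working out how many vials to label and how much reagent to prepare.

One merged extract per bottle would halve my assays, but it would throw away the sorting I get by running C18 and then carbon. Anionics, mostly from the first, would mute the cationics, mostly from the second. Those cationics could also pass for extra nonionics.

I therefore need 24 sample vials and 72 assays, plus blanks. Every eluate gets dried and redissolved alone, then tested for all three classes, because the sorting is only partial. Afterwards I will convert each reading to an amount, using concentration times extract volume, add the pair for each class, and divide by 200 mL.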